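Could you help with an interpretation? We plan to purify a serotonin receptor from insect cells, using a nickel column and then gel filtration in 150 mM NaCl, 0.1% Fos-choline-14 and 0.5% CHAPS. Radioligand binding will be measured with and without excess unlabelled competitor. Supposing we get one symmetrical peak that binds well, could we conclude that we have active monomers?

Nonspecific binding is the usual objection, but your competitor tubes account for it. I would look instead at how heavily your mixture favours its milder component. An agent that spares a protein may also fail to pull it free of its neighbours, probably leaving scraps of membrane intact, and a small dose of something stronger needn't overcome that.

With melatonin receptor MT1, your proportions give oligomers or aggregates, and oligomers can be both uniform and active. Your receptor may differ, but your result would not exclude this. You could be calling a cluster a monomer.

What works for MT1 is CHAPS at just 0.1%, with at least as much Fos-choline-14 by weight. Binding survives, and although CHAPS is far below its critical micelle concentration, its partner supplies micelles. As a starting point, extract a second batch with 0.25% Fos-choline-14 and 0.1% CHAPS, and run the columns in 0.1% of each. Compare elution positions, binding and particle sizes in negative stain. If your original peak holds oligomers, its particles should be clearly larger than a single receptor in its micelle.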